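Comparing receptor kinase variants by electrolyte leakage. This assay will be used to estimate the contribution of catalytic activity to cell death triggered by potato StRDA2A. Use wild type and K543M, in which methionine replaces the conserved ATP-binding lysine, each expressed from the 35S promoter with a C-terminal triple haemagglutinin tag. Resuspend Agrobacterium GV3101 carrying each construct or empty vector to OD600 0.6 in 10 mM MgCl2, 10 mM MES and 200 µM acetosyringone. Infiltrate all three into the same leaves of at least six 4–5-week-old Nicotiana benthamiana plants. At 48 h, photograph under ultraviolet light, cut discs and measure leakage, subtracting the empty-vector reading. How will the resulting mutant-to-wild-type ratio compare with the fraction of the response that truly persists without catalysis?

I first wonder whether K543M could lower the amount of receptor, making the ratio understate what a catalytically inactive protein can do. But methionine is close to lysine in size, and this substitution usually cripples phosphotransfer while leaving the kinase folded. With 35S expression, it would probably take a severalfold loss to conceal a substantial response, and nothing here suggests that. Inactive variants often accumulate at least as well as their death-inducing parents. The HA tag allows an easy check at about 24 hours, before the tissue collapses.

I also consider whether leakage could reach its ceiling in the wild type, which would flatter a partly active mutant. That would matter if the wild-type patches had collapsed well before sampling while the mutant was catching up. Two days is fairly early for agroinfiltration, since expression takes roughly a day to build, and the photographs should reveal extensive collapse. Wounding and Agrobacterium contribute background, but the empty vector on the same leaf accounts for that reasonably well.

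I therefore expect the corrected ratio to approximate the fraction of the 48-hour response that persists without this receptor's catalytic activity, with no large bias in either direction. A ratio near zero would mean that cell death essentially requires catalysis, while a substantial ratio would indicate a catalysis-independent component.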